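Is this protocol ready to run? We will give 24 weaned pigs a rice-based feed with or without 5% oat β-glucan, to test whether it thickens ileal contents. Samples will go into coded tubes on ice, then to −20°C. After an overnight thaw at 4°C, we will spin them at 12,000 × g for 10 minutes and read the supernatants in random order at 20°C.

Your design assumes that a temperature chosen to stop unwanted reactions leaves the wanted property alone. Components differ in what they tolerate, though, and the one you care about can fail while the rest seem fine. People who heat digests of the milk protein lactoferrin to stop pepsin can lose much of the antibacterial activity, and so reject a good candidate.

You are freezing to stop degradation, and your casualty would be thickening by β-glucan, which probably aggregates and does not redissolve at 4°C. Freezing and thawing can conceal almost the entire diet effect, so as written you risk a false negative.

Add one step before you start. Split every supernatant, heat one portion in a sealed tube at 80°C for 10 minutes, mix it and cool it to 20°C. Read both portions at the same shear rate, choosing a cone that can cope with a hundredfold increase. The rice controls need heating too, as their viscosity may also rise, and leaving them unheated could exaggerate the effect. Report both readings, and take heated β-glucan minus heated control as the recoverable thickening.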